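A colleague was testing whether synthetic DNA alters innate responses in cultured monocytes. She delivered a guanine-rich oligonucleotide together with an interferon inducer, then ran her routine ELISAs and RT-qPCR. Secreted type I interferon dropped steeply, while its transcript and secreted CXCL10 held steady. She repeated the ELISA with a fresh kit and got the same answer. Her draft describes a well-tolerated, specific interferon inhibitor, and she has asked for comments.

Most people would first recheck the assay, as she did, and then take CXCL10 as proof that protein synthesis works. That inference fails because transfected G-rich DNA can suppress most translation and reduce monocyte viability while CXCL10 continues to be made. Neither "specific" nor "well-tolerated" is supported yet.

She should repeat the stimulation with viability measurements, untreated cells, and a mass-matched control whose terminal guanines are changed to thymines. The decisive addition is a polysome profile at roughly eight hours. She should arrest ribosomes with 100 µg/ml cycloheximide and resolve cytosolic extracts through 10–50% sucrose. Shrunken polysome peaks at 254 nm would reveal a general shutdown.

To follow individual messages, she should spike about four fractions equally with foreign RNA, extract them, and run RT-qPCR. Each fraction's share is 2^(Ct_spike − Ct_target) divided by that transcript's total. Escape appears as CXCL10 gaining in heavy fractions while IFNB1 leaves them.

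Direct evidence for this behavior comes from THP-1 cells, so her own profiles must establish whether it holds in her monocytes.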